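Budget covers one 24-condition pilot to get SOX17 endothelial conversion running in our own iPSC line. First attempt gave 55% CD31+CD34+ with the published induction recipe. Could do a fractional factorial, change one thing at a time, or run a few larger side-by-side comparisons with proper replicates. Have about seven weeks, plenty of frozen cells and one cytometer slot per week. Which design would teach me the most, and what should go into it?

I would run a 16-condition fractional factorial and save eight conditions for confirmation. Five factors at two levels in a half fraction let you estimate every main effect and two-way interaction, provided higher interactions are small. Changing one thing at a time misses interactions, while large replicated comparisons are better once you have two or three candidates.

Since 55% shows that the recipe basically works, spend some factors on the cells going in. I would test maintenance medium (albumin-free E8 versus your current one, or versus mTeSR1 if you already use E8), maintenance matrix (Matrigel versus vitronectin or laminin-511), starting density (published versus half), doxycycline (published versus double) and harvest day (5 versus 8). Several passages in E8 can give substantially higher purity than mTeSR1, though the gain may vary by line. Keep the day 2 replate and hold FGF2 at 25 to 50 ng/mL from then on, since more adds little. First stain for SOX17 after 24 hours of induction. If only about 60% of nuclei are positive, reselect or subclone before spending the pilot. If induction is uniform, replace the doxycycline factor with the presence or absence of a CHIR99021 pulse, around 6 µM for the first day.

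Use weeks one to three to thaw one bank and adapt the four medium and matrix combinations for about three passages, checking your staining panel meanwhile. Run the screen in week four, with randomized well positions and your current recipe as one of the 16. In weeks five and six, compare the best three recipes with baseline in two independent differentiations, which uses the remaining eight conditions. Keep week seven for a failed run.

Use duplicate wells if affordable, remembering that they only measure technical noise. Score viable CD31+CD34+ cells per input cell as well as percentage, since killing unconverted cells can look like an improvement, and include CD144. Chase effects of roughly ten points or more, and treat maintenance effects as provisional until repeated from separate cultures. Fixing stained samples lets you fit harvests around the cytometer slot.

If nothing beats baseline, try another clone, and use CD34 bead enrichment to supply experiments in the meantime.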